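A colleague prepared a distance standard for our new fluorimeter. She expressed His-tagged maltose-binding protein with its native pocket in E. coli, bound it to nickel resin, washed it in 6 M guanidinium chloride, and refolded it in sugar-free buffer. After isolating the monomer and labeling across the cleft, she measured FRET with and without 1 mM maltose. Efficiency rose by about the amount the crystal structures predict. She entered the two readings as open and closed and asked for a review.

Her assignments are sound. The thing to ask about any supposedly empty MBP is whether it could have kept a ligand from its host. With a native pocket and mammalian expression, it can stay closed through extensive washing and ion exchange, so that the buffer reading is really a second closed reading. That situation calls for W340A and about 10 mM maltose.

This protein was made in bacteria and, more decisively, was washed while unfolded. There was no pocket to retain anything, and it refolded without sugar. The full response to maltose agrees with that history.

She should keep the construct and finish the usual analysis. For a Kd of about 2 µM, [L]/(Kd + [L]) exceeds 99% at 1 mM, so her closed sample is saturated. She should obtain each efficiency from donor fluorescence with and without acceptor, corrected using protein that lacks the acceptor site, and convert it with r = R₀(1/E − 1)^(1/6). The buffer distance belongs with the open structure, and the maltose distance belongs with the closed one.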